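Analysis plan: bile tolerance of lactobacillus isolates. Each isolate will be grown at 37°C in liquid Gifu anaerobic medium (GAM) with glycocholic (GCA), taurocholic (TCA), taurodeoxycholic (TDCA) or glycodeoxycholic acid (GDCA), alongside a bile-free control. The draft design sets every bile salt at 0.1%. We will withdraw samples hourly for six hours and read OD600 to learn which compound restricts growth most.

Lower GDCA to 0.05% before preparing any tubes. At 0.1%, GAM cultures can gradually solidify, so a tube that starts out normal may later yield no representative sample. Half that concentration permits a six-hour run. GCA, TCA and TDCA will remain at 0.1%, since TDCA stays usable despite having the same deoxycholate core as GDCA.

Evidence for the solidification is limited, so we will pilot every condition for six hours, with and without cells, tilting and pipetting hourly. Any condition that thickens will be retested at a lower concentration. Readings from thickening cultures will be excluded, because their error has unknown size and direction and blank subtraction cannot remove it.

The outcome at each hour will be 100 × treated OD600 / control OD600, with both values blank-corrected. We will report this as relative turbidity and claim killing only when colony counts confirm it. Because the main series now uses unequal doses, the toxicity ranking will come from an additional series with all four compounds at about 1 mM.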